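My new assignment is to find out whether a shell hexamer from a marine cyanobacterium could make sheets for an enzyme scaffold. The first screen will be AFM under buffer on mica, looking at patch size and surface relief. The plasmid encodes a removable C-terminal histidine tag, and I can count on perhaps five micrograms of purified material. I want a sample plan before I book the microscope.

Most people would cut the tag off first to get a cleaner protein, and that is my instinct too. But with Synechocystis CcmK1, doing so removes something that helps hold it on mica. The tagged form gives mosaics of little dishes. The cut form takes magnesium and something like eightfold more protein, then gives flat sheets. That isn't established for my hexamer, but I can't afford to ignore the possibility.

Assuming the fusion stays soluble and undegraded, I'll start with it whole: 75 ng in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5. It gets twenty minutes to adsorb, with no magnesium or fixative.

I shouldn't count on dishes, since tagged CcmK2 is essentially flat. Before saying anything about relief, I'll digest a portion and compare both forms in that buffer at 60 and 500 ng, with and without 5 mM magnesium chloride. That tests whether preparation changes the shape, without revealing which is native. If the cut protein assembles poorly, I'll run the screen with the tag on.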